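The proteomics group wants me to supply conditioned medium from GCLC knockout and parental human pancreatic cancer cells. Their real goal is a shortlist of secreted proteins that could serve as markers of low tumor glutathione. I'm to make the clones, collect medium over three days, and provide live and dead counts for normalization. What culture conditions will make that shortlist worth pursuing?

Dying cells spill their contents, so poor survival would fill the shortlist with leaked proteins. Three days is long enough for that: most unsupplemented GCLC-null pancreatic cancer cells die by day three or four. The death is partly caspase-dependent, and vitamin E doesn't block it, however natural ferroptosis seems as an explanation.

I'll clone and expand in 100 µM β-mercaptoethanol plus 3 mM freshly made reduced glutathione. That largely prevents death while intracellular glutathione stays depleted, so the contrast they care about survives. The knockouts will grow more slowly, which means normalizing to actual live counts.

Other labs' results are mixed, so I'll set aside wells for propidium iodide at 72–96 hours, comparing both supplements, neither, and 10 µM vitamin E alone. An xCT knockout will tell me the vitamin works. If it rescues my GCLC clones too, I'll confirm with BODIPY C11 and add ferroptosis protection. I expect only the pair to work, and will then collect from both genotypes with both supplements present for the full three days.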